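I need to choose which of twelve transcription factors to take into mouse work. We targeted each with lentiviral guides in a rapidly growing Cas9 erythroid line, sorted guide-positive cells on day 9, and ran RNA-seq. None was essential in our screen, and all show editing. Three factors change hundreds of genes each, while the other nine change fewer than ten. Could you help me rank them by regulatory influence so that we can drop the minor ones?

Keep all twelve until you have earlier data. Your ranking would reflect which responses survive to day 9. A factor can alter hundreds of genes around days 3–5 yet look inert after a week, possibly because functional cells displace the knockouts or the knockouts adjust. Sorting, detectable editing and a clean screen do not protect you.

1. Mark the nine quiet factors as unresolved.
2. Pilot a few on days 2, 3, 4, 5 and 7, recording frameshifts and protein loss. Support for fading is thin and inconsistent between labs, so this checks whether it affects your cells.
3. Reprofile all twelve at the earliest reproducible time, using day 4 by default. Include the three leaders, whose late lists may contain many indirect effects.
4. Give each three guides and eight small sorted replicates, with concurrent non-targeting and safe-locus cutting controls.
5. Count genes with FDR below 0.1 and absolute log2 fold change above 0.2, provided the guides agree.

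Rank on those counts, noting each pool's knockout fraction, since poorer editing shortens a list. Confirm the shortlist independently before committing animals.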